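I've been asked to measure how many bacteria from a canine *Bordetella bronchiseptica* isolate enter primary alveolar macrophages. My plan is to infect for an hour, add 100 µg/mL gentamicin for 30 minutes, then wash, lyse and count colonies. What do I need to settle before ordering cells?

First I'll treat my whole inoculum, in cell-free assay medium, with 0, 0.1, 0.3 and 1 mg/mL gentamicin for 30 minutes, then wash and plate everything. Anecdotally, strain S798 needs about 1 mg/mL, and its recovery from J774A.1 cells is only around 0.01%, so rare outside survivors inflate uptake. Neither figure is established for my system. I'll also compare lactate dehydrogenase release with uninfected wells, since leaky macrophages admit the drug. Provided they stay intact, I'll use the lowest dose that leaves no colonies while the untreated control grows.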